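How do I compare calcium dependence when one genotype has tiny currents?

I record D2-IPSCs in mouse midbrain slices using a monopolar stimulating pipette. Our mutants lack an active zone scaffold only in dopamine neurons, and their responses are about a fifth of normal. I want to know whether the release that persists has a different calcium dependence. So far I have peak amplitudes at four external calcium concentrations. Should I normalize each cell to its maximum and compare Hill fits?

Normalizing and fitting is the standard treatment, but it assumes that both curves describe dopamine neurons. Your pipette also stimulates norepinephrine fibers, which the mutation spares and whose transmitter reaches the same D2 receptors. They contribute little to a normal response and perhaps half of one as small as yours. A shifted curve could therefore reflect a different mixture of sources.

Repeat the calcium series in both genotypes with those fibers suppressed. At your standard calcium concentration, average three responses taken a minute apart, wash in the α2 agonist UK14,304 (1 µM, about eight minutes), and average another three. Keep the drug present while varying calcium. Finally, restore standard calcium and change to idazoxan (1 µM, about eight minutes), looking for recovery toward baseline to exclude rundown.

Fit only the amplitudes obtained in UK14,304, and bootstrap by animal. Don't simply subtract half from your old data, because that rough figure rests on little evidence and may vary with conditions. Suppression may also be incomplete, and your Hill slopes will describe D2 current, which may not track release linearly.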